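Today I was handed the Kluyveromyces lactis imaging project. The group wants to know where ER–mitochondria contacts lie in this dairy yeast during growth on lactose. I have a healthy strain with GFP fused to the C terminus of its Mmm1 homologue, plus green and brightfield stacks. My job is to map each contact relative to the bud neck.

I can't map these as contacts yet. In Saccharomyces cerevisiae, about a quarter of cells with this kind of fusion have foci lacking both mitochondria and ERMES partners, despite healthy growth. Each would put a false point on my map. I don't know whether K. lactis does this, so I'll add a matrix marker, retake stacks at 0.2–0.3 µm steps and keep only foci touching mitochondria in individual slices. I'll record the fractions of foci dropped and cells affected. For the final map, I'd prefer tagged Mdm12 with that marker.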